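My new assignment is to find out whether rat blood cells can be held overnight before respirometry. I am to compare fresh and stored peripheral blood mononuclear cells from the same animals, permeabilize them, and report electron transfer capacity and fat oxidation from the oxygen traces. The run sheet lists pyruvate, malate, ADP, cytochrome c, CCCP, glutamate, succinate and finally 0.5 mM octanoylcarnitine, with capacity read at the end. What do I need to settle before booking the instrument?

Octanoylcarnitine comes after CCCP on this sheet, and these are blood cells. In human mononuclear cells and platelets, that order can lower oxygen flux, making the end reading fall short of capacity. I do not know that rat cells behave alike, but I would rather not judge storage by a rate that my own injection might have reduced. Removing it costs me very little.

For capacity, then, I will use 5 mM pyruvate, 2 mM malate, 1 mM ADP and 10 µM cytochrome c, work CCCP up to peak flux, and stop after 10 mM glutamate and 10 mM succinate. I will name those substrates beside the result.

That leaves fat oxidation, which needs its own coupled aliquot. I will add 1 mM ADP and 0.1 mM malate, note the rate, and subtract it from the rate after 0.5 mM octanoylcarnitine and 10 µM cytochrome c.

I will amend the sheet today and book two chambers per rat for both the fresh and the overnight measurements.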